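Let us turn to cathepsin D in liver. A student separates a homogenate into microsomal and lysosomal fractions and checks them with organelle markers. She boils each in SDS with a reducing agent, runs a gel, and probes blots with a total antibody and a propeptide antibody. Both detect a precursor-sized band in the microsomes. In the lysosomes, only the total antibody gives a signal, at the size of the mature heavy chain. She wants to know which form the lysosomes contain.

Now, when should you distrust a missing propeptide signal? You should distrust it when the protein sits in a fixed cell, where its fold or a neighboring molecule can keep an antibody from reaching the propeptide. A vesicle full of precursor can then look like a vesicle full of mature enzyme. With images alone, you would first ask whether cells without detectable mature enzyme gave the same picture.

But remember what she did to her samples. She boiled them in detergent and reduced them. That unfolds the protein and strips away its partners, so the cause of the ambiguity is gone. The microsomal lane shows that her propeptide antibody works. The gel also supplies positive evidence, because the lysosomal band has the smaller size expected after processing.

She can therefore read the blot in the ordinary way. She compares the bands with the size standards, matches each lane to its organelle markers, and reports that the lysosomal fraction contains mature cathepsin D, with no precursor detectable at this exposure.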